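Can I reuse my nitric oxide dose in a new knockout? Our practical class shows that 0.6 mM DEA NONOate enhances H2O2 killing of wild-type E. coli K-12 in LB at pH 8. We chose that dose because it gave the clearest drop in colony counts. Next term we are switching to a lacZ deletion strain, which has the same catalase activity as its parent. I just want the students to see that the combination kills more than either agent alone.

Yes, keep 0.6 mM. Reusing the wild-type dose becomes risky when a mutant lacks catalase. High NO then has no catalase to inhibit, while its other sensitizing effect, blocking respiration, saturates at low doses. The excess protects against H2O2 and can hide that second pathway. Your strain has normal catalase activity, so the high dose keeps its benefit. Run untreated, donor-only, peroxide-only and combined cultures at your usual concentrations. Combined survival below the product of the two single-agent surviving fractions shows sensitization.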